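Seeing a leaf stay firm after injection with a wall-degrading enzyme, you might call the enzyme feeble. But these pectate lyases differ widely in their preferred acidity, and a powerful one can do almost nothing in the buffer that suits its rivals.

You might likewise call a patient's Candida isolate harmless because it spares cultured cells. Yet the host cells' usual medium can keep this yeast from making invasive filaments, while the reference strain makes them anyway. Fix one condition for everybody, and you may have picked the winner.

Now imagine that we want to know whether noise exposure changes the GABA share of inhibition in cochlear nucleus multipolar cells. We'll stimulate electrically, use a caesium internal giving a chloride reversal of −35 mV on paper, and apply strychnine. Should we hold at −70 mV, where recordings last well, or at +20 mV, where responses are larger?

Either way, two receptors get one voltage, just as the enzymes got one buffer and the yeasts one medium. A receptor, though, has a blind spot to avoid: its reversal potential. GABA-A's can lie 10–15 mV below glycine's, and as much as 30 mV below the paper value. At −70 mV, then, you could overlook a real increase in GABA input. We don't know the reason, and results differ among labs, so test your own cells.

If you must choose, take +20 mV, where such a gap inflates the GABA/glycine ratio by only 10–25%. Better still, make that your cross-check. Step every cell from −105 to +15 mV, with and without strychnine. Correct for junction potential and series resistance, subtract to get the glycine curve, locate both reversals, and compare slope conductances at −60 mV.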